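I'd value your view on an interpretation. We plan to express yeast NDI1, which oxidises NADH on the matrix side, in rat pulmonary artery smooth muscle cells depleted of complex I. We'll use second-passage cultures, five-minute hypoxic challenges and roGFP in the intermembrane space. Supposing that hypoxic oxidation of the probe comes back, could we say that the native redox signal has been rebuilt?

That claim treats the return of a readout as the return of its source, although a different protein would be doing the work. Replacements have side reactions of their own, and products made in one compartment can cross into the next and resemble the original signal.

For you, NDI1 could be making peroxide in the matrix that then reaches the probe. There is reason to suspect this. In mouse carotid body glomus cells, NDI1 restores the intermembrane response while switching matrix reactive oxygen species from a hypoxic decrease to an increase, probably through electron leakage when it stalls. You might therefore mistake an imitation for the real thing. Glomus mitochondria are unusually oxygen-sensitive, though, so the direction in muscle needs its own test.

Measure where the new enzyme points. Express matrix roGFP, with no other GFP, in normal and depleted cultures, each with and without NDI1. Compare the hypoxic change in F400/F484, confirm recovery, and finish with 0.1 mM hydrogen peroxide as a probe check. A reversible matrix rise found only with NDI1 would mean that the rescue has changed the distribution of oxidants. Until you have those recordings, claim only that intermembrane oxidation returns.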